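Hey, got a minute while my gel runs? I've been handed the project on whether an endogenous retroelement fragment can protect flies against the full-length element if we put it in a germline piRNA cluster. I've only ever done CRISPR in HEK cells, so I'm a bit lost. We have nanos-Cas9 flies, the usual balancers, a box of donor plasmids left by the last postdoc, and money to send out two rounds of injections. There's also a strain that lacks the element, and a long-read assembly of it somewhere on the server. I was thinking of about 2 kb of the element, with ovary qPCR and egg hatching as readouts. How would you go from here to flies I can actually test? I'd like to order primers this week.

I'd knock your 2 kb into 42AB, with 38C as the backup. Both are dual-strand germline clusters, so orientation matters little. First confirm that your element is expressed in the germline, since a follicle cell element would call for flamenco.

This week, order primers for several parts of the element and test the Cas9 and balancer stocks, because existing copies could supply piRNAs and confound everything. Search the assembly for old fragments too. Then find unique sequence within the cluster, choose two guides, and order primers to sequence that region in the Cas9 flies. Add junction primers outside the homology arms, and qPCR primers for rp49 and for the element outside your fragment.

Sequence the postdoc's plasmids, looking for something like pHD-DsRed. You want roughly 1 kb arms, your fragment and a 3xP3-DsRed marker, with loxP sites around just the marker and the guide sites destroyed. Leave out the element's promoter, and put the guides in pCFD3. Send about 500 ng/µl donor and 100 ng/µl guide plasmid for 300 embryos, saving round two for the backup site or a neutral insert control.

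Unlike your HEK clones, injected animals are mosaic, so cross each survivor to a second chromosome balancer and screen the offspring. Clusters can silence the marker, so PCR some nonfluorescent flies after they have bred. Keep two or three independent lines, sequence the insertion and exclude backbone integration. Then cross to a Cre stock and confirm by PCR that the marker is gone and your fragment remains. A strong promoter left in a cluster may keep the insert's piRNAs from working even when sequencing shows they are made. It won't necessarily interfere, but excision is cheap, and I wouldn't trust a negative result without it. Remove Cas9 and Cre and backcross through females to the element-free strain for about six generations, following the insert and checking for stray copies by PCR. Allow six to seven months overall.

For the test, cross marker-free knock-in mothers to males carrying active elements, since protection comes through maternal piRNAs. Compare their daughters with those of matched mothers lacking the insert, using ovary qPCR and about 200 eggs per replicate. Confirm piRNA production by small RNA sequencing.

Try the unprotected cross now, holding age and temperature constant. Not every element reduces hatching, and you'll want to know before paying for injections.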